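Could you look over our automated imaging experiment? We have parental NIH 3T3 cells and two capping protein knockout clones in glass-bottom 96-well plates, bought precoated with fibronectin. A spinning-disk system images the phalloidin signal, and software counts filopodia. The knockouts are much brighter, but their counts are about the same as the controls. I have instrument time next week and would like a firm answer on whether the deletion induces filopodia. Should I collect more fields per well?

Spend that time on different well surfaces. Extra fields would only sharpen the answer for fibronectin, where these knockouts can accumulate stress fibers and focal adhesions without gaining filopodia. The same cells may produce many when they grip less firmly.

1. Buy uncoated glass-bottom plates. Leave a third of the wells bare, treat a third with poly-L-lysine, and give the rest 20 µg/mL fibronectin for one hour. A reasonable starting treatment for poly-L-lysine is 30 minutes at 0.01%, followed by water washes.
2. Distribute all three lines over every surface, thinly enough to leave their edges free. Use one serum concentration throughout, as serum proteins can themselves coat glass.
3. Run trial plates for 3, 6 and 18 hours, adjusting as needed. Adopt the shortest incubation that gives attachment of all lines and stable control spreading, because secreted matrix builds up with time.
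4. Add prewarmed paraformaldehyde at a final 4% for 20 minutes. Wash by hand, since a plate washer may strip away the very cells you need.
5. Label with phalloidin and a vinculin antibody. Set exposures on the bright knockouts, and acquire stacks for projection so that lifted filopodia are counted.
6. Have the software report number per cell and edge-to-tip length. Make sure it does not discard poorly spread cells.
7. For each clone and coating, compute D = knockout mean − parental mean. Compare D on glass and poly-L-lysine with D on fibronectin across independent plates.
8. Film some weakly adhesive wells live, because the software can mistake retraction fibers for filopodia.

A positive D confined to the weaker surfaces, with thick fibers and enlarged vinculin patches on fibronectin, points to masking. The evidence for that increase is mostly qualitative, so use your trial plates to judge how much replication you need. Report the answer separately for each coating.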